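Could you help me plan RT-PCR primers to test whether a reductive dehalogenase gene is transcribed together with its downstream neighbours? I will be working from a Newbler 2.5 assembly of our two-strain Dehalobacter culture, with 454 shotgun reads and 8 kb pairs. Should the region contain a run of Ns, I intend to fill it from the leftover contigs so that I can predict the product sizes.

Get the template right first. BLASTN the 1,000 bases on each side of the gap against all contigs, accepting local overlaps above 95% identity. A repeat contig's tip often fits just one of its locations, so insisting on matching ends discards true bridges. Search any disagreeing tip separately. If it matches another copy's flank and reads anchored at your locus don't support it, trim it and keep your unique flank. Otherwise let PCR choose the path. Merge with each overlap counted once, since duplicated bases inflate product sizes. When pairs support both junctions and the fill's length, design your primers on that sequence.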